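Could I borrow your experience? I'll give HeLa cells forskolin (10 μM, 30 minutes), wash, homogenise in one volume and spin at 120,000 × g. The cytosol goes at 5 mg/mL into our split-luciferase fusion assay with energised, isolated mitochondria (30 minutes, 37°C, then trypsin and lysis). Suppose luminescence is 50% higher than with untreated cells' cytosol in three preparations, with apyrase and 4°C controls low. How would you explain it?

What I notice first is that forskolin only met the intact cells, so the reporter mitochondria are responding to something carried in the cytosol. Could that be leftover drug? Some may survive the wash, but its target, transmembrane adenylyl cyclase, pellets at 120,000 × g, and diluted traces acting on the mitochondrial preparation seem an unlikely source of a 50% rise. Protein is matched, trypsin removes leaked luciferase, and the low apyrase and cold signals fit real fusion.

So I'd take it that forskolin has shifted the cytosol towards supporting fusion. The likeliest route is cAMP activating PKA, since thirty minutes suits phosphorylation much better than new protein synthesis. PKA could modify soluble regulators in the cells, or remain active in your concentrated extract and phosphorylate mitochondrial surface proteins during the assay. Inhibitory phosphorylation of Drp1 at Ser637 is one candidate, although this result doesn't identify the substrate.

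Adding PKI peptide to the reaction would help tell you whether PKA must keep working there or the change was already made before homogenisation.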